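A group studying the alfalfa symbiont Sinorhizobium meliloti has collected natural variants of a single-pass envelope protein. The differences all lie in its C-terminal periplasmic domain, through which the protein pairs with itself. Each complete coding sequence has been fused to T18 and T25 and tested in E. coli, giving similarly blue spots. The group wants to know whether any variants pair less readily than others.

Color reflects reunited cyclase fragments until the reporter saturates. For simple pairing, [dimer] = [monomer]²/Kd, so high local concentration can keep even weak binders above saturation. Anchoring may supply that concentration, and periplasmic partners may add bridges. To avoid both, delete the tail and membrane helix, add no signal peptide, and express the entire periplasmic domain in the cytoplasm with N-terminal tags. Provided wild type stays positive, compare variants again and immunoblot negatives. These explanations are unproven, and the domain must fold without periplasmic help, so verify differences by full-length crosslinking.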